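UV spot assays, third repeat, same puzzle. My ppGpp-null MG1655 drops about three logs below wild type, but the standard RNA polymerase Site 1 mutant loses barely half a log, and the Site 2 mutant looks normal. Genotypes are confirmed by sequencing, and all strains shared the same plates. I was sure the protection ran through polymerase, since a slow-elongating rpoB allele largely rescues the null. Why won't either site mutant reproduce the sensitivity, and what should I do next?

My best bet is that your Site 1 mutant isn't a true null. The standard allele (beta-prime R362A R417A K615A, with omega residues 2 to 5 deleted) mainly removes phosphate contacts and leaves most of the guanine pocket intact. It may still bind ppGpp, and its mild phenotype can greatly understate Site 1's role in promoting backtracking and repair. Site 2 acts at initiation, so normal UV survival is expected there.

I'd next make beta-prime K615A I619A D622A Q623A, leaving omega intact, which removes guanine packing and recognition plus a backbone contact. Test it beside your current allele, the null and wild type, all in the same background. It should approach the null, though a small gap may remain at low doses. It should also still grow without amino acids.

Then delete relA followed by spoT in it, and test at doses that leave measurable survival. Sensitivity should be no greater than the null's, an important control because this polymerase itself elongates slightly faster and pauses less.

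If the new mutant stays resistant, check that its purified elongation complexes have lost ppGpp binding and ppGpp-enhanced pausing before looking further. Then add the Site 2 mutation to test redundancy, and consider other targets. ppGpp also restrains translation, primase and purine synthesis, and slowing polymerase could compensate for losing that control by easing conflicts with replication. Your rpoB rescue therefore fits polymerase being the direct target but doesn't prove it.

While building strains, try giving the null a bacteriostatic dose of chloramphenicol for about 30 minutes before and after UV, then washing and plating, with wild-type and unirradiated controls. Rescue would suggest that it dies from failing to slow down. If the evidence keeps pointing to polymerase, combine the null and site mutants with uvrA and mfd deletions, at suitably lower doses, to identify the repair pathway.

For these comparisons, count colonies across four or five doses, since half a log is near the resolution of spots. Match growth phase and recover in the dark. Also check each null culture on minimal medium without amino acids, where growth exposes the polymerase suppressors these strains readily accumulate.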